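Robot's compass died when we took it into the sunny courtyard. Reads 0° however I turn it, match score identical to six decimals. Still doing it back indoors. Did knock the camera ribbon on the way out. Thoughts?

My bet is that the knock unseated the ribbon and the compass is receiving a frozen or blank frame. Live images contain noise, so their scores shouldn't agree to six decimals, and simple glare would have cleared indoors.

Save two raw frames, one with your hand in view, then work through these:

1. If they are identical or blank, or capture fails, power off and reseat the ribbon at both ends, with the contacts facing the right way and the latches closed. Restarting also clears a hung camera driver.
2. If there is still no live picture, swap the ribbon, since its tracks can crack invisibly. If that fails, try another camera module.
3. If the frames are live and look normal, check that the code isn't reusing an old buffer or comparing the reference with itself. A perfect match score points to the latter.

Once it works, retake the reference snapshot in case it was saved during the fault. Tape down the ribbon with a little slack, and make the code flag repeated identical frames so that a dead camera can't pass for 0°.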